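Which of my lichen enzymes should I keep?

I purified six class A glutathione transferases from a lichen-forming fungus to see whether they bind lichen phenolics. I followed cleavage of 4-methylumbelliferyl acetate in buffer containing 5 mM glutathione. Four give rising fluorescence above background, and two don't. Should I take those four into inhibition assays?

Best answer: Keep all six for now. Fungal class A enzymes can cleave this ester slowly without glutathione, and adding it accelerates some while leaving others undetectable.

Retest with zero and 5 mM glutathione, giving each condition its own enzyme-free blank, since glutathione also cleaves the ester. Use 200 µM substrate and 2 µM enzyme at pH 8.0 for an hour, because nanomolar protein could look dead. An initial slope clearly above either matching blank counts. Once a mock purification excludes host esterase, measure phenolic binding by inhibition of the glutathione-free reaction.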